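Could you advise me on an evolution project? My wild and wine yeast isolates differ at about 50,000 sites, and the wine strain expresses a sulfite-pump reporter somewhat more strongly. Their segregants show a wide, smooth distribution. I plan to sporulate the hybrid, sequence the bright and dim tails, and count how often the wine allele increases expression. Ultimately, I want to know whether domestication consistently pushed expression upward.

A quick map would count the signs of chromosome blocks, which you might mistake for the signs of individual alleles. A decreasing allele can vanish beside a stronger increasing one, and balanced pairs can disappear altogether. Repeated sorting does little to separate them.

Put your time into three meioses. After the first sporulation, randomly mate the spores in bulk and sporulate again, twice, keeping the populations large and unselected. From over a million haploids of one mating type, take about 100,000 per 5% tail of size-corrected fluorescence. Two further sorts are useful but expendable.

Sequence the tails and samples from before and after a mock sort. Compute G = 2Σ O ln(O/E) from observed and expected allele-by-pool counts, sign it by frequency difference, and tricube-smooth over 40 kb. Tally maxima and minima at a threshold where control peaks are rare. Only then test for directional excess, remembering that tighter pairs remain hidden and an excess alone cannot implicate domestication.

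Experience with this design differs between labs, so check that positions and signs recur in an independent replicate beyond chance.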